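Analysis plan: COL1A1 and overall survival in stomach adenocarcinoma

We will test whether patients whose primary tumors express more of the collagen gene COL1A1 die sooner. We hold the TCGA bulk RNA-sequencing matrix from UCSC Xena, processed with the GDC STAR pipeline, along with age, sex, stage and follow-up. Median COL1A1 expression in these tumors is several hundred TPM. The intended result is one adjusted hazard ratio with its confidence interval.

A quick comparison of high and low groups would discard the variation within each group and could credit collagen with differences due to stage. We will therefore keep expression continuous and adjust for clinical covariates.

We considered whether the estimate might also hinge on the quantification pipeline. That concern arises at around 1 TPM or less, where reads are so scarce that annotation and assignment choices can reorder patients. Such genes need matching models fitted to two quantifications. COL1A1 is hundreds of times more abundant, so a few reassigned reads should barely affect the ranking. We will use the STAR values alone.

We will retain one primary tumor per patient and leave the values on their supplied log2(TPM + 1) scale. After standardizing them as z = (x − mean)/SD, we will fit a Cox model with age, sex and stage. We will check proportional hazards and stratify by stage if it violates that assumption. The report will give the hazard ratio per standard deviation, its 95% interval, the pipeline and the release.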